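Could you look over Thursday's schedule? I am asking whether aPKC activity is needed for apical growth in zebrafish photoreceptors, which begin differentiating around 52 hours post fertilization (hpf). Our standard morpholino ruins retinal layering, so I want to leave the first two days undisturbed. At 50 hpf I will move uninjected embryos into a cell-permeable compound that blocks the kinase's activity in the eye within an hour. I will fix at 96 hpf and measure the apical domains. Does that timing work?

Yes, keep your 50 hpf start. Acting so close to differentiation is a problem when you uncage a translation-blocking morpholino, because protein already in the cells has to decay. That can take nearly a day and would call for irradiation around 30 hpf. Your compound inhibits the existing kinase within an hour, so activity should be down before differentiation begins. Starting a day earlier would only endanger layering.

1. Divide siblings between inhibitor and matched vehicle at 50 hpf, using a dose that leaves them generally healthy.
2. Maintain exposure until 96 hpf, refreshing the compound as its stability requires.
3. Confirm that the layers are intact and count differentiated photoreceptors before interpreting their shape.
4. Measure from the outer limiting membrane to the inner segment tip, and divide by the distance from the outer plexiform layer to that tip.
5. Compare this fraction between groups, and report the cell counts with it.

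A smaller fraction in well-layered retinas would support a late role, with the usual caution that inhibitors can affect other kinases.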